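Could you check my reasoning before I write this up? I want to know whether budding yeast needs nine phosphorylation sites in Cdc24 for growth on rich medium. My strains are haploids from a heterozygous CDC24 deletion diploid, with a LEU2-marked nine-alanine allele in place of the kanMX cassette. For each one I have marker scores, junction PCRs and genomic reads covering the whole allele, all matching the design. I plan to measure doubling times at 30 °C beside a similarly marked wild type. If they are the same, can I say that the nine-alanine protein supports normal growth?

Yes, you can. The time to hold back is when a strain's genotype rests only on marker exchange, locus PCR and the sequence of the input plasmid. In budding yeast, a CDC24 allele with dispersed substitutions can pass those checks and still give haploids that are wild type at one or both of the two sites nearest the 5′ end. Normal growth in such a strain says nothing about the missing changes.

Your reads, however, come from the genomic DNA of the very haploids you will measure, and they cover the whole allele. All nine alanines are confirmed in those cells, so there is no reason to rebuild the strains or move the allele to a plasmid.

Grow the mutants and the marked wild type side by side in the same medium, using replicate cultures, and calculate doubling times from the exponential phase. State in your methods that the allele was sequenced in the final haploids. If the times match, report that Cdc24 carrying all nine substitutions supports normal growth on rich medium at 30 °C.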